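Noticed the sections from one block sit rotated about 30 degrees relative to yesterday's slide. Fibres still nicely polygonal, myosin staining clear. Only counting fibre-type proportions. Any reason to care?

No, carry on counting. A section rotated in the plane of the slide contains exactly the same fibres, so the proportions are unaffected. It usually just means that the block went onto the chuck, or the section onto the slide, at a different angle.

A tilted cutting plane would show up as fibres stretched in a common direction, and your polygonal profiles suggest that you are still close to transverse. Even mild obliquity would matter mainly for fibre area, provided you can still classify each fibre.

If you count selected fields, choose them by anatomical position, since fibre types are often unevenly distributed across a muscle. To match fibres with yesterday's slide, rotate the image using a vessel or a distinctive fascicle as your landmark.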